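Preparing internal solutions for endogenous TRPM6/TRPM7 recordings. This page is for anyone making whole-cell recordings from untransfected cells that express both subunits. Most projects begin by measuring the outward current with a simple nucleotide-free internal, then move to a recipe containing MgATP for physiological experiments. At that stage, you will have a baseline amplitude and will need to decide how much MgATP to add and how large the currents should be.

Large baseline currents develop partly because dialysis removes inhibitory MgATP. Native TRPM6 only doubles the IC50, from about 1.5 to 3.2 mM, despite the insensitivity reported after overexpression.

1. Multiply your baseline by 1 / (1 + ([MgATP]/3.2)^1.8), using mM. Expect about 30% at 5 mM, so an uncorrected estimate is threefold too high.
2. Start at 1–2 mM if amplitude matters, since roughly 90–70% remains.
3. Interleave recordings with and without MgATP at matched free Mg2+, because these parameters come only from mouse trophoblast stem cells. Refit if they disagree.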